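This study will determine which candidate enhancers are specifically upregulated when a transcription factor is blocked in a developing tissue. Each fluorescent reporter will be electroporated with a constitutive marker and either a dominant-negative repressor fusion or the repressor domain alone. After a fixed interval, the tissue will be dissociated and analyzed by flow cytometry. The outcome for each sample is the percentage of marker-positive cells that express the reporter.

**Rationale.** Candidates will be judged against the response of an unrelated enhancer. A repressor fusion can raise enhancers broadly, by roughly 2- to 4-fold, so a significant increase over the repressor alone does not establish specificity. That range has narrow support and will not serve as a cutoff.

**Reference.** We will include at least one enhancer, and preferably several, from an unrelated cell type in the same tissue, cloned into the candidates' backbone. Each must give countable signal at harvest. We will exclude any whose activity or cell type is specifically controlled by the factor.

**Other controls.** An enhancerless reporter will measure leakiness only, because it can stay almost silent while active enhancers rise. Known induced and repressed reporters must move in opposite directions.

**Replication.** Every reporter will receive each effector separately, with about four biological replicates in each of two independent experiments.

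**Calculation.** Within each experiment, we will compute:

F = mean percentage with fusion / mean percentage with repressor alone

S = F(candidate) / F(reference)

We will model log percentages with reporter, effector, and their interaction. The exponentiated candidate-versus-reference interaction provides an estimate of S, and its confidence interval will be adjusted for the number of comparisons.

**Decision.** A candidate will be called specifically upregulated only if it rises significantly and the interval for S lies above 1 in both experiments. Increases resembling the reference will be reported as indistinguishable from background, regardless of their own p-values.

**Checks.** Raw percentages will accompany all ratios, since high baselines cap fold changes and baselines near zero destabilize them. Overlap with a second-color reporter will confirm activity in the induced cell type, but will not count as evidence of specific induction.

**Limits.** Modest real responses may be lost in the background, and passing this test will not demonstrate direct regulation.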